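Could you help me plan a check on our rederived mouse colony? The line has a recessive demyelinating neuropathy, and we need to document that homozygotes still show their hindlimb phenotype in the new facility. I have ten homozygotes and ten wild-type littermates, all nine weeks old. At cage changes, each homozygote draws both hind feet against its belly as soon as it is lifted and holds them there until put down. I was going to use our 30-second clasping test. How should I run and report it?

Use the 30-second test as you planned. A brief lift misleads when impairment is mild, because such mice can stay spread for a minute or two and only then slowly close. In that situation, you would film six continuous minutes and measure hindlimb angles at 1–2 and 4–5 minutes before accepting a negative. Your homozygotes close the moment they are lifted, so half a minute will capture the sign, and prolonged hanging would be needless stress.

1. Confirm that your animal protocol covers the test. Have a colleague code the mice and mix their testing order.

2. Write down your definition of clasping before you begin. Reuse the one from the old facility if you have it, so that the records are comparable.

3. Arrange a fixed support above a padded surface, out of reach of anything the mouse could grab. Position the camera to show the abdomen and both hind feet.

4. Suspend each mouse by the tail for 30 seconds while filming, then return it to its cage. Stop sooner if it shows distress, and note that you did.

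5. Have someone who does not know the genotypes score each video for whether clasping occurred, when it began and how long it lasted.

6. Check that the wild types kept their legs spread. If they did not, examine the handling, setup and background strain before interpreting the mutants.

7. Count each mouse once, give the proportion clasping in each genotype, and compare the proportions with Fisher's exact test.

8. Put the duration in the report, describing any negative animal as showing "no clasping within 30 seconds".

This will document whether the outward phenotype survived rederivation. Clasping has causes other than neuropathy, so add rotarod testing and nerve conduction if you also need to confirm the underlying deficit.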